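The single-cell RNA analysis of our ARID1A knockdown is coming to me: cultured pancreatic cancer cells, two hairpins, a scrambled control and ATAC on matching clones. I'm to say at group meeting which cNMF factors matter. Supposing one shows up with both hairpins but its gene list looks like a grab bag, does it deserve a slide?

ARID1A-depleted pancreatic cancer cultures yield a recurrent factor that carries real biology despite weak coexpression and no dominant pathway. Its high-usage cells don't form a shared state, so I can't judge mine from its gene list.

I'll permute each gene across cells, refit equally many factors 30 times, and compare how alike each factor's top cells are. I expect mine to fall below the shuffled factors in similarity, and its usage to track clone ATAC entropy. With that support, it gets a slide showing both comparisons and no cell-state label.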